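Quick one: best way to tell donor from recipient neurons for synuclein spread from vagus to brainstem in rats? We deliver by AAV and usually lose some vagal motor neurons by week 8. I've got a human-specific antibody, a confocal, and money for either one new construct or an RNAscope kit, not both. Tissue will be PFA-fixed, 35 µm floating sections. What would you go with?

I'd buy the RNAscope kit and pair it with your antibody. Donors have human synuclein protein and vector RNA, while candidate recipients have protein alone. A reporter construct is easier for large cohorts, but weakly expressing donors can look like recipients.

- Probe WPRE, if your vector has it, to avoid cross-reaction with rat synuclein.
- Mount and bake sections on Superfrost Plus slides, hybridise, then immunostain. Pilot the protease step, which can destroy your epitope, and check probe penetration with z-stacks.
- Set thresholds using naive tissue and positive and negative control probes.
- Add a group at about four weeks, since dying donors may lose RNA and mimic recipients.

Expect much of the spread to appear in axons, where absent RNA proves little, so score those separately in regions beyond direct vagal projections, such as locus coeruleus. Probe cell bodies there and in the medulla too, since dying neurons may release vector that transduces other cells, which a harmless GFP-only control would miss.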